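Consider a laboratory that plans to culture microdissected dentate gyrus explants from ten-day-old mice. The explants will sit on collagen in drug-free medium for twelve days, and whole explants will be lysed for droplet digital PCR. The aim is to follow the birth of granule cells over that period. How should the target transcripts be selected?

The task involves reading a developmental step from homogenised tissue that has left its normal surroundings. A gene confined to that step in the body may not remain so confined, and a homogenate cannot reveal which cells supplied the signal.

NeuroD1 is the natural candidate, and it might make a declining explant look productive. In cultured postnatal hippocampal slices, its mRNA can persist near baseline for two weeks while granule cell output falls about 90%, perhaps through continued expression in maturing neurons. Explants may do likewise, however precisely the molecules are counted.

Selection should therefore rest on agreement with cell counts. Start with DCX and Hes5, which in untreated slices roughly halve by day 3 and later reach 20–30%. Sample fresh explants and days 1, 3, 7 and 12. Pulse sister explants with BrdU for 48 hours from day 0 or 7, count BrdU/Prox1 cells 14 days later, and keep only transcripts that follow the counts.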